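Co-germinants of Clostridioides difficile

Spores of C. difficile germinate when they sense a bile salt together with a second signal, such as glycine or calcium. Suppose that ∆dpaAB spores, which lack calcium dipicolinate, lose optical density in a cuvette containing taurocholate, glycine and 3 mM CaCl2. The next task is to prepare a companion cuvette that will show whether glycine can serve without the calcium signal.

Simply omit the CaCl2, keep the untreated buffer, and label the cuvette "no added calcium." Germination there shows that the signal is dispensable. Stripping out all calcium would mislead, because germination also appears to need low-micromolar traces, probably as a cofactor, although no target is known.

Examine that need separately. Titrate EGTA from 0 to 50 µM and choose the lowest strongly inhibitory dose. Compare no addition, EGTA, equimolar CaCl2, and both. Even partial rescue supports a trace requirement, provided that this much calcium does not stimulate by itself.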